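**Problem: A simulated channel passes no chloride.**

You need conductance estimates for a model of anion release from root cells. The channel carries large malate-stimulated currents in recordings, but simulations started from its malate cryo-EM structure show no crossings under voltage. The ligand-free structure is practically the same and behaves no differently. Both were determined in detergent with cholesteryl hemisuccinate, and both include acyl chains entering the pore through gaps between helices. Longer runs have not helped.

**Likely cause:** The starting coordinates may represent a state favored by the additive. Cholesteryl hemisuccinate (CHS) can seat its sterol in a lateral gap and pair its succinate with malate-coordinating arginines. Its enrichment in micelles lets it persist against a large excess of malate, apparently keeping the pore plugged. Raising the simulated voltage or simply deleting the chains does not establish what the malate-activated state looks like.

**Remedy:** Steps 2 and 3 matter most.

1. Open the experimental maps and search for sterol density whose head group contacts the binding arginines. Malate at another position does not clear CHS of suspicion.

2. Obtain protein prepared without CHS at any stage, starting with solubilization. Dodecyl maltoside extraction followed by exchange into lauryl maltose neopentyl glycol (LMNG) can work. Match the remaining conditions, and collect both malate and malate-free datasets so that changes can be attributed correctly.

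3. Sort particles on the pore and lateral gaps without applying symmetry, giving every dataset the same effort. Look for a subset that has lost its plug. Do not merge classes just because their backbones agree to about 1 Å, as their contents and side chains may differ.

4. Assign leftover chains before building simulation systems. A length of 16–18 carbons favors phospholipid over the roughly ten-carbon tails of LMNG. Tandem mass spectrometry of extracted lipids verifies presence only.

5. Measure the narrowest radius with and without lipids to separate a plug from a protein constriction. Dehydrated chloride requires about 1.8 Å.

6. Check the proposed contacts with mutants in patch clamp, and rerun the voltage simulations from any unplugged, malate-bound class. Estimate conductance only if ions cross, since a wide pore imaged at zero voltage may still need to rearrange.

**Limits:** This diagnosis is inferred from a single channel, and lipid gating in living membranes remains hypothetical. Pending new data, record that no ligand-dependent change was detected in CHS, and take conductance from recordings. If CHS-free samples look the same, pursue structures in bilayers under voltage.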